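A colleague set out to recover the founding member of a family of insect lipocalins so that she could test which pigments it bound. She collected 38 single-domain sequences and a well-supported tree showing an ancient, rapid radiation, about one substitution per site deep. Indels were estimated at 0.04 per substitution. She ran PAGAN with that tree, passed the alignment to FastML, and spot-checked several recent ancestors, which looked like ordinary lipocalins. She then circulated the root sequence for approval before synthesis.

The order should wait until the root has been rebuilt from other alignments. The main concern is the pairing of PAGAN with a supplied tree. When a family is deep, star-like and rich in indels, that pairing can improve most nodes and still considerably worsen those near the root, even if the tree is exactly right. Her spot checks therefore say little about her target. Switching to Clustal Omega with the same tree would carry the same risk.

I recommend the following revision.

1. Keep the existing estimates of depth, shape and indel rate. They place this root in the range where the aligner matters.
2. Align the single domain with MAFFT L-INS-i, using `--localpair --maxiterate 1000`. It generally gives better deep ancestors than the phylogeny-aware aligners. Neither MAFFT's fast FFT-NS-2 mode nor default FSA is a good substitute.
3. Produce a companion alignment in PRANK with the trusted tree, which benefits PRANK at every depth. If PAGAN is retained for the root, have it compute its own guide tree.
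4. Give FastML each alignment without trimming, and select marginal reconstruction and likelihood-based indel inference. Use the trusted tree for all these runs, regardless of what guided the alignment.
5. Line up the resulting roots and record their differences as uncertainty. Question any that greatly exceeds the other candidates or modern lipocalins in length. Underalignment scatters equivalent residues over extra columns, which probably become spurious residues, and it appears costlier than overalignment. Measure the ancestors themselves, as alignment length won't predict their size.
6. If no candidate is clearly preferable, evolve artificial sequences along her tree at plausible indel rates and repeat each pipeline. Align each estimated root with the known one and calculate accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. Decide on the root's score without averaging in other nodes.

The last step is useful because support for these recommendations comes from a narrow range of simulated conditions. Real proteins, unbalanced trees and newer releases may behave differently.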